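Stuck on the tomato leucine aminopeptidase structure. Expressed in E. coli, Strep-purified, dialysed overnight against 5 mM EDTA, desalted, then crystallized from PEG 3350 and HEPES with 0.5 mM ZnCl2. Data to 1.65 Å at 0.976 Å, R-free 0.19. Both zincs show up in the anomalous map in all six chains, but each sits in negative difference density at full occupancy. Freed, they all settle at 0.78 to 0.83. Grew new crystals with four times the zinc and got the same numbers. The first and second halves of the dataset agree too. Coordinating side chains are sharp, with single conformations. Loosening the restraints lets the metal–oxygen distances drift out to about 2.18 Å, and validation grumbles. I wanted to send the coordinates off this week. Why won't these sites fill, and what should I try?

I suspect the sites are already full, but with manganese. Mn²⁺ has 23 electrons to the 28 of Zn²⁺, so it refines as about 0.8 of a zinc, and 2.18 Å is a typical manganese to oxygen distance, where zinc is usually 2.0 to 2.1 Å. Tomato leucine aminopeptidase is also manganese-activated. Metal picked up in E. coli can survive EDTA and resist exchange with added zinc, though how often is unclear. Your anomalous peaks don't exclude it, since manganese gives about half of zinc's signal at 0.976 Å.

Iron or a mixture of metals is the next candidate and would look very similar. Partly empty zinc sites are unlikely given the unchanged occupancy with more zinc and the sharp ligands, and the matching halves argue against radiation damage.

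I would try these in order:

- Today, run a trial refinement with all twelve sites as fully occupied manganese and loose restraints. Look for flat difference density and B-factors matching the ligands, then rerun CheckMyMetal. A good fit will not establish the element.
- With the same data, refine f'' or compare anomalous peaks with those of well-ordered sulfurs. Expect about 1.3 electrons for manganese, 1.5 for iron and 2.0 for zinc at 0.8 occupancy, against 0.23 for sulfur. This is suggestive only.
- Get an X-ray fluorescence spectrum of a back-soaked crystal (manganese emits at 5.90 keV, zinc at 8.64 keV), or ICP-MS on the EDTA-treated protein with a buffer blank. Manganese or iron near two per chain would be telling, whereas some zinc from the drop is expected.
- To test each site, collect from one crystal at 0.976 and 1.305 Å, across the zinc edge, keeping Friedel mates separate. Compare maps at the same resolution, calibrated against the sulfur peaks. At the longer wavelength, zinc peaks fall to about a fifth, manganese peaks rise about 1.6-fold, and intermediate ratios suggest a mixture. Iron, cobalt, nickel and copper also rise, so if fluorescence leaves doubt, a second pair at 1.88 and 1.92 Å identifies manganese, whose peaks largely vanish at the longer wavelength.

Don't send it off as partial zinc yet, and let those last two steps decide the element before final refinement. If manganese refines cleanly and the deadline is firm, deposit that on hold, describe the assignment as provisional, and confirm it before release. Manganese in the crystal would not establish what the enzyme uses in the plant. If you need the true zinc form, strip for several days with EDTA plus 1 mM 1,10-phenanthroline, and verify metal loss before reloading.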